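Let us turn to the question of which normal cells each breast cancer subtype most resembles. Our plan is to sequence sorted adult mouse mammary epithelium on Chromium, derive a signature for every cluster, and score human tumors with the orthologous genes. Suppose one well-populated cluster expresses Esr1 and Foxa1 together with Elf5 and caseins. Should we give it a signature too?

Consider what happens if those barcodes are doublets. A tumor expressing both programs would be matched to a normal cell type that we had invented. Some such clusters in mouse mammary droplet data do carry doublet signatures, and they occur after sorting and well above the frequency that loading predicts, likely because neighboring cells cling together during dissociation.

So we screen before we name. We cluster one sample at a time and look for high counts without distinguishing markers. We score the cell cycle, sparing clusters with their own genes, like Mki67, or with singlet-sized counts. We ask whether DoubletFinder's calls crowd into the cluster, for which 20% expected, pN = 0.25 and a pK fitted to each sample are workable. Finally, we build the doublet ourselves by adding the parents' mean normalized profiles and halving the sum. Our working mark is a correlation of at least 0.99, read alongside the correlation with each parent.

Only if counts, markers, calls and mixture all agree do we discard the cluster as putative doublets. We then merge, rescreen at 10%, and derive signatures from the survivors.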